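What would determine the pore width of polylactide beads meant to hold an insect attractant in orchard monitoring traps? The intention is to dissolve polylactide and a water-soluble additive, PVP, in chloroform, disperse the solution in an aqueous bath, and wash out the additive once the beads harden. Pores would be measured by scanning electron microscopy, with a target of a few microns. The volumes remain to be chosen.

Each micrograph reflects a blend and the conditions under which it hardened, including the ratio of polymer solution to bath. For 80/20 PLGA polyester and PVP in dichloromethane, pores are submicron at 1% v/v, micron-scale at 2–2.5%, and small or absent from 3%. If polylactide in chloroform also has a peak, which is unsettled, one fine-pored batch cannot show which way to move. You therefore need points on both sides. Start at 2%, and image it alongside 1%, 2.5% and 3%, keeping stock, speed and vessels identical. Extend the series if an end wins; otherwise repeat and adopt the best ratio.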